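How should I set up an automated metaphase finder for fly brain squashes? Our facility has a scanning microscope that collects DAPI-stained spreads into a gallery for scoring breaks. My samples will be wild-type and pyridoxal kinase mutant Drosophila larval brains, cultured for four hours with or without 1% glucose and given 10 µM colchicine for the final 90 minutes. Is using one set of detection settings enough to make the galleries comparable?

**Best answer:** Keep the settings constant, but change the medium before you scan anything. Glucose leaves roughly 40% of dividing mutant cells with spindles that survive this colchicine treatment. Some go on into anaphase. Your controls arrest properly, so the scanner may find fewer usable spreads in just one group, and software cannot correct that.

Culture every sample with 1.7 mM tyrosine (0.31 mg/mL) for the full four hours, which removes about half of the resistance. It dissolves poorly, so put it into warm saline and let that cool before adding serum. Leave the colchicine as it is. Avoid using pyridoxal phosphate for this job, because its improvement in arrest comes with a loss of the breaks you want to count.

A metaphase gallery can hide anaphases, so inspect whole fields too. Measure spindle retention in spare brains by tubulin immunostaining, expecting some to remain. Finally, scan glucose-treated mutants prepared without tyrosine. Their breakage should be similar, but support for that is limited and worth checking yourself.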